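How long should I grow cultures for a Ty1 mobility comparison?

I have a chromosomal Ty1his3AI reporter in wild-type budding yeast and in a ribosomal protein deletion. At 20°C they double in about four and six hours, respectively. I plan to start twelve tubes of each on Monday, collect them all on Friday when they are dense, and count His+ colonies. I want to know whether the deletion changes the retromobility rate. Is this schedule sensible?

Best answer: Give each strain its own harvest time, so that both are in mid-exponential phase after the same number of doublings, and plate straight away.

Growing to saturation assumes that His+ cells keep pace with their neighbors. Although each insertion is heritable, the His+ fraction can fall as a population divides, and early stationary cultures can give apparent rates roughly sixfold below exponential ones. Saturating both strains need not cancel the bias, because a difference present during growth can vanish later.

1. Run pilot growth curves at 20°C and pick a density that is clearly exponential for both strains, such as 10⁷ cells/mL.
2. Prepare starters at 30°C, which suppresses new events. Inoculate independent cultures at about 5,000 cells/mL and grow them at 20°C.
3. Calculate doublings as g = log2(final viable density / initial viable density), here about eleven. Since time = lag + g × doubling time, allow about 44 and 66 hours, plus lag.
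4. Harvest by measured density and plate immediately on histidine-free and rich media. If you need more events, use larger cultures instead of waiting longer.
5. Divide His+ counts by viable counts, correcting for dilution. Report fluctuation estimates as apparent rates, with phase and doublings, since the estimators assume equal fitness.
6. Confirm that the doublings matched, and repeat at a second harvest density.

Avoid an overnight recovery, even at 30°C. If regrowth is unavoidable, plate the cell number you would normally use, plus three and ten times as many. Measure frequencies before (f0) and after (f1), and compare retention per doubling, w = (f1/f0)^(1/g), between strains. Take the regrowth g from colony-forming units, because many stationary cells never restart.

A fitness cost of Ty1 activity is the likely cause, but it is unproven. The size of the effect may differ in your background, which these checks will help reveal.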